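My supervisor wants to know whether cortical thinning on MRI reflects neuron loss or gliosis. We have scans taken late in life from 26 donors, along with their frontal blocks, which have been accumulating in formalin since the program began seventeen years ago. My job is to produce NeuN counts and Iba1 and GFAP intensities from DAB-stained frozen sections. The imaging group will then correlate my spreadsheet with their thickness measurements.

First I must find a NeuN antibody that works in our seventeen-year blocks. If the earliest donors also had the thinnest cortex, failed staining would produce a convincing but false link with neuron loss. Buying by popularity or clonality will not protect me. Abcam's rabbit monoclonal ab177487 copes with a year of formalin but may show hardly any neurons from five onward. Its mouse monoclonal ab104224 can cope with twenty, so I will start there.

I will cut 50-μm sections from our first and latest donors and run them free-floating. They go into tubes of 10 mM citrate with 0.05% Tween 20 at pH 6.0, spend 20 minutes in boiling water, and cool on ice. Next I quench peroxidase, give them an hour in 50% ethanol, and block for two hours with 10% goat serum and 1% albumin.

The primary goes on at 1:5,000 for 18 hours at room temperature. Biotinylated anti-mouse IgG at 1:200 follows for an hour, then avidin-biotin complex for another. I will watch both donors' sections develop in glucose oxidase-nickel-DAB, expecting about ten minutes, and use the chosen time throughout.

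I want dark nuclei and some cytoplasm across the gray matter. Blankness confined to old tissue means trying another antibody, with cresyl violet to confirm the neurons are there. For each glial marker, I will pilot at least two antibodies.

Even successful staining drifts. NeuN, Iba1 and Nissl get paler with storage, while GFAP can get darker, which could pass for degeneration with astrogliosis. I will keep camera settings fixed, average fields per donor, and regress each measure on fixation years. That check matters because the evidence is sparse and other laboratories do not all see these trends.

Finally, my spreadsheet will include fixation duration, and I will ask the imaging group to enter it as a covariate in each marker's model.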